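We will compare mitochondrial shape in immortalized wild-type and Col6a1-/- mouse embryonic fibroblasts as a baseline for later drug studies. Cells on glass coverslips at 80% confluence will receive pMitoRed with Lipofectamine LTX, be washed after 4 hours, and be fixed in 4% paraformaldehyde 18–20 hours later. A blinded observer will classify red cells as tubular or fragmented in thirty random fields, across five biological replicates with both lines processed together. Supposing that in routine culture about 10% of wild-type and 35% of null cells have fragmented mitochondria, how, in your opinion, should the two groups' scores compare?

The design suits the question. A matrix-targeted red protein outlines mitochondria clearly by the day after transfection, fibroblasts are flat enough to score, and blinding and parallel processing protect a somewhat subjective classification.

The point worth weighing is whether labelling changes the shape being measured, since cationic lipid and heavy reporter expression can both stress cells and promote fission. To erase or manufacture a gap of 25 percentage points, however, labelling would have to fragment a large share of the cells or act very differently on the two lines. Here the lipid is washed away after 4 hours, and the cells have 18–20 hours to recover, whereas mitochondrial networks remodel over minutes to hours. Expression is also brief, and both lines receive the same construct and handling.

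Any remaining stress should therefore do little to the comparison. As a rough illustration, if labelling fragmented one in twenty otherwise tubular cells, the scores would become about 15% and 38%, leaving nearly the whole gap intact. Even if null cells were twice as susceptible, they would read about 42%, and the interpretation would be the same. Unequal transfection efficiency would mainly change how many cells are available, because each score is a proportion of red cells.

Thirty fields should give a useful percentage for each coverslip, and five replicates should resolve a difference this large with ordinary variation between experiments. The replicate should be the unit of analysis, with the lines paired by experiment.

The null cells should score clearly higher, at about 35% fragmented against about 10% for wild type. That is a difference of roughly 25 percentage points, or three- to fourfold, and a workable baseline for the drug studies.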